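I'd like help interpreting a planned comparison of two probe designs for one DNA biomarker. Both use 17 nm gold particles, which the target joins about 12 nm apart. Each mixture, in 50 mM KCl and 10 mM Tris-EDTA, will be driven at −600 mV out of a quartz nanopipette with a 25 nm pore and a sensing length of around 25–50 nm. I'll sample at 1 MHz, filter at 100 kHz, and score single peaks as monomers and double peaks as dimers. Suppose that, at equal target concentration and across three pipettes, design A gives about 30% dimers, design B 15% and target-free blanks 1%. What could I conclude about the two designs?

You could conclude that design A forms target-linked dimers more efficiently than design B under these conditions, giving about twice the signal: roughly 29% against 14% after subtracting the blank.

The main question is whether the pore might miss dimers. Their particle centres lie about 29 nm apart, comparable to the sensing length, so some pairs may merge into one peak and be scored as monomers. To create a false ranking, however, that loss would have to differ substantially between designs. Both have the same particle size and spacing and are recorded with the same voltage and filter, so they should be undercounted similarly. Agreement across three pipettes also argues against a quirk of one tip. The 1% blanks show that chance coincidences and target-independent sticking contribute little.

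With several hundred events per recording, counting error would be only about two percentage points, far below the gap. The percentages may understate absolute dimer yields, but A is the better design at this target concentration and the one to take forward.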